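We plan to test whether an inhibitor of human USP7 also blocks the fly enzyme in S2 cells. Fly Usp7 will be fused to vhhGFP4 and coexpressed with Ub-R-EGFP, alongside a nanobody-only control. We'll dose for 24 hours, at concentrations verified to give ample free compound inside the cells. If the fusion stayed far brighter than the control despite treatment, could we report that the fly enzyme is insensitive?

Most people would ask about uptake or efflux, but your check on intracellular compound covers that. I'm more concerned that your agent remains physically on the object you measure, and that your control removes the enzyme altogether. Something that simply occupies space can hold a reading up while the process it supposedly reports has stopped.

Live yeast on a layer of gut cells offer an example. They raise its electrical resistance, possibly by forming an obstacle themselves, so the layer looks well sealed even as its junctions loosen.

Your fusion might keep EGFP high while completely inhibited, and you would publish a species difference that doesn't exist. I can't say that the fly protein behaves this way. In human 293T cells, though, dead USP7 on this high-affinity nanobody stabilizes the reporter nearly as well as active USP7, and better than nanobody alone. Physical shielding is the suspected reason.

Make a catalytically dead fly fusion, and build both active and dead versions with the R35Q nanobody too. That single change weakens binding while retaining useful recruitment. At matched expression, look for a bright active fusion and a dim dead one. Only then test the inhibitor, with human USP7 on the same weakened tether as your positive control.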